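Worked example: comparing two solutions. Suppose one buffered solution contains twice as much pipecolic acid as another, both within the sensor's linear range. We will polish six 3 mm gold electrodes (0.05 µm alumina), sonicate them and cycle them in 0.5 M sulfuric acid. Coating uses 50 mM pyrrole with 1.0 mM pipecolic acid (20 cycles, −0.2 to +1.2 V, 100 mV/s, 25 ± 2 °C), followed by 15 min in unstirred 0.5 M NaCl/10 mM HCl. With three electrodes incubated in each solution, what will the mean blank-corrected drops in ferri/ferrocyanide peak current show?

Because each solution gets its own electrodes, preparation differences could masquerade as concentration differences. Alumina can leave residue and acid cycling can roughen gold, but sonication removes most particles and all six surfaces receive the same treatment. The unstirred salt and acid wash also protonates the film, exchanges its counterions and may leave some template behind. These effects should be similar across electrodes. Even a rough 10 to 15% scatter in sensitivity would move the ratio of means by only about 0.2, whereas erasing the difference requires one trio to be half as sensitive as the other.

The sweep to +1.2 V does more than polymerize pyrrole. It partly overoxidizes the film, lowering conductivity and adding oxygen groups that repel ferri/ferrocyanide, and it could etch some gold if the coating electrolyte contains chloride. That affects the starting current and slope for both groups. It would spoil the comparison if almost no probe peak remained, but your stated linear range implies a working response. The later chloride wash, without an applied potential, should leave the gold intact.

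Finally, the buffer itself can shift the current as the acid-washed film re-equilibrates, but a blank incubated in the same buffer accounts for that.

You should see a mean blank-corrected drop about twice as large for the more concentrated solution, with modest electrode scatter. This takes the linear response as extending to the blank; a calibration with a positive intercept would give a ratio below two.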